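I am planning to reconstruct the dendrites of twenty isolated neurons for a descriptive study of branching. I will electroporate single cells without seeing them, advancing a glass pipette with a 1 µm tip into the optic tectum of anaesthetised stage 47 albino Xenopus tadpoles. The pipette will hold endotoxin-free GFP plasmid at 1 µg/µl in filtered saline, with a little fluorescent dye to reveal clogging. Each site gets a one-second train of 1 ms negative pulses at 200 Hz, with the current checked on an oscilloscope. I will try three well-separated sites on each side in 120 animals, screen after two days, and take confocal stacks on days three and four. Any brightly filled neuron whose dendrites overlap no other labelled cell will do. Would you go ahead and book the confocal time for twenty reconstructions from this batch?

Six sites in each of 120 animals give you 720 attempts, so you need a usable neuron from about one site in 36, or just under 3%. Working blind matters less than it might elsewhere, because tectal cell bodies are densely packed and a tip in that layer will usually lie against one. Your tip size, plasmid concentration and pulse train suit the method, and the dye and oscilloscope should expose a blocked pipette or broken circuit before it wastes many animals.

Many sites will still give nothing, and others will label radial glia or a cluster with tangled dendrites. Suppose, as a cautious illustration, that one site in ten yields labelled cells, and half of those yield a bright, isolated neuron. That makes 36, and losing a quarter to death or poor imaging still leaves 27. Clusters cost you candidates without corrupting the reconstructions, since you reject overlapping cells, and spacing the sites keeps one success from spoiling another.

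Will the chosen cells show their whole arbors? Two days is normally ample for GFP to appear, and a further day or two helps it fill fine branches. The tectum is shallow and albinos lack obscuring melanin, so confocal imaging should reach them well. Plasmid expression should last through day four, particularly in neurons, which no longer dilute it by dividing. The arbors will still be growing, so each stack describes a cell on a particular day, which is adequate for your purpose.

Your twenty will favour cells that tolerate electroporation and express strongly. That would matter if you were estimating the proportions of tectal cell types, but you want a description of branching in well-filled neurons, and any such neuron qualifies.

Yes, I would book the confocal time and run the batch as designed. I cannot know your success rate in advance, and it is the main uncertainty, but the yield you need is low enough that twenty is likely. Your screen on day two will confirm the number before imaging starts.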